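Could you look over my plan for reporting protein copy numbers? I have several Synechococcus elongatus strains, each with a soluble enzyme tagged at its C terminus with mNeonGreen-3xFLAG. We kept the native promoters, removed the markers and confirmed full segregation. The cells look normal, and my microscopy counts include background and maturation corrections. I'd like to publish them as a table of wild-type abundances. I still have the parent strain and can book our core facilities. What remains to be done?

Your table would probably run about twofold low as it stands. In this species, that tag tends to cut a protein's level by around half despite a native promoter and a clean edit. Your corrections tell you how much fusion is present, but cannot reveal how much more protein the parent has.

For the draft, divide each count by 0.5 and show the measured value beside it. State that the factor is tentative, since it has little data behind it and an individual enzyme may be unchanged.

For publication, replace it with your own ratios. Grow the parent and each tagged strain side by side, with about four replicates apiece, and submit whole-cell lysates for mass spectrometry. Use peptides common to the native and fused enzyme, then divide each count by its tagged-to-parent ratio. Normalize to the bulk proteome, because a binding partner can fall along with your enzyme and conceal the loss.

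Finally, blot for free fluorophore, which would inflate the counts. If absolute measurements from similarly grown untagged cells exist, compare by ratio, since correlation would miss a shared shortfall.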